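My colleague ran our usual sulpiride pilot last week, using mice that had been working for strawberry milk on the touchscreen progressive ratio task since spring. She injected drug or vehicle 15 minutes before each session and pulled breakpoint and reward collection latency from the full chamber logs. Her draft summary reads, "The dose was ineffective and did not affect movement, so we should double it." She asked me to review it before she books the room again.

Go back to the logs and compare beam breaks per minute between drug and vehicle, separately for front and rear. Neither claim stands without that check. Spontaneous activity can fall under dopamine blockade while well-drilled actions continue normally, and both of her measures reflect well-drilled actions. The pattern is not established for every regimen, so her own records must decide. If the rates are lower, the summary should say that the drug reduced activity while sparing task performance, and she should pilot a 40-minute delay before increasing the dose.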